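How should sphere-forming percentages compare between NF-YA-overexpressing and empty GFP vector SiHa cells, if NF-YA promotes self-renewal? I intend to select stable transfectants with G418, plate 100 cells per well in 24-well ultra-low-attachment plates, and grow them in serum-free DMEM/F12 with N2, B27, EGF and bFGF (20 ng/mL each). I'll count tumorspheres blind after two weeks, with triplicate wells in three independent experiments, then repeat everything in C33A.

A sphere count reflects self-renewal only if most spheres arise from single cells, so aggregation deserves consideration. If NF-YA altered adhesion, cells might cluster differently and change the count without any change in self-renewal. Here, however, 100 cells occupy about 2 square centimetres, in roughly 0.5 to 1 mL of medium. Their average spacing once settled is over a millimetre, many tens of cell diameters. Some will drift together, but explaining a substantial difference would require frequent encounters that affected one line much more than the other. With a good single-cell suspension and little plate movement, that is unlikely.

Faster proliferation could also carry more NF-YA colonies past the counting threshold. This would matter most if many control spheres were just too small to score. Two weeks allows competent founders considerable time to grow, so a moderate growth advantage should show mainly in sphere size. Secondary sphere formation would strengthen a claim of sustained self-renewal, but it does not alter the prediction.

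If NF-YA promotes self-renewal, the overexpressing SiHa cells should give a higher sphere-forming percentage than the GFP vector controls. With 100 cells plated, the number of spheres per well equals that percentage. C33A should show the same direction, although its baseline and the size of the increase may differ. The design is suitable as planned.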